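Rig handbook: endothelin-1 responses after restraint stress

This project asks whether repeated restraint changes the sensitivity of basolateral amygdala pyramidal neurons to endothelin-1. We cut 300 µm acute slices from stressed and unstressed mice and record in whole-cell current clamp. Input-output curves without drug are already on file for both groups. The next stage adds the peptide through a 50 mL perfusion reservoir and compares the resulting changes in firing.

1. Plan on about 200 pM. The tens of nanomolar often used to help peptides penetrate will constrict the slice's vessels. From 1 nM, recordings lose stability and spiking fails, which could hide any difference between groups.
2. Prepare a 100 nM intermediate. Adding 25, 50 or 100 µL to the reservoir gives pilot doses of 50, 100 or 200 pM.
3. Photograph a large vessel beside the recording site before and during each dose, changing slices between doses. Do this in both groups, because the limit has little data behind it.
4. Adopt the highest dose at which neither group shows narrowing or tissue movement, and series resistance remains within 15% of baseline for 30 minutes. Raising it for a bigger response risks an artifact.
5. Deliver 500 ms steps from 0 to 500 pA, with time-matched vehicle runs to track drift. In unstressed tissue, expect fewer spikes and a higher threshold current, with firing preserved on strong steps.
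6. Repeat at a lower dose if cells go completely quiet, since vascular disturbance or injury can imitate inhibition.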